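**Handout: Present but undetected**

A molecule can be abundant and still look scarce if the part used to detect it is covered.

Inside cell nuclei, HIV-1 capsids wear a coat of host protein that excludes antibodies, so they seem to have fallen apart. Displacing the coat restores staining in some cells, while T cells also need methanol extraction, for unknown reasons.

Proteins with lipid anchors are recognised by their movement into detergent. When aggregated, some remain in the water and appear anchorless, probably because the lipid is tucked inside the clump. Unfolding them first lets them cross over.

Both assays confuse access with amount.

**Exercise**

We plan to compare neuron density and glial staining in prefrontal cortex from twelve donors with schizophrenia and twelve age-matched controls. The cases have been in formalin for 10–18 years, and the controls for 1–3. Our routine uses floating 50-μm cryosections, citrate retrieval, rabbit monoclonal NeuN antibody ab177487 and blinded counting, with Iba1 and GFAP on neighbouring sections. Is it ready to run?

**Solution**

The count depends on one site remaining accessible through very unequal treatment, and whichever group has more concealed sites will read low. Crosslinks may act here as the coat or clump does, although this is unproven. The cases would then seem to have lost neurons. Unlike those examples, however, an unmasking step may not suffice, because staining can fail despite citrate retrieval.

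The plan therefore needs an antibody chosen for performance in old tissue, regardless of clonality. Although ab177487 works at one year, it can be nearly blank from five onward. Mouse monoclonal Abcam ab104224 can work through twenty. Laboratories do not all agree, so first try it on the oldest and newest blocks, at 1:5,000 for 18 hours at room temperature, looking for neurons in every layer.

Long fixation can also lower NeuN, Iba1 and Nissl intensity while raising GFAP. Match the groups for fixation years, and regress each stain on duration separately.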